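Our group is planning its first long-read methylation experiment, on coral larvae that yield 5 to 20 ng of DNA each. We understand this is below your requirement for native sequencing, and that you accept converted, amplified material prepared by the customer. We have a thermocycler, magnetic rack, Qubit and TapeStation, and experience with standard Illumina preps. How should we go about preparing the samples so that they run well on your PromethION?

We recommend enzymatic conversion with NEB's EM-seq, followed by long-range PCR and nanopore ligation preparation of the product. Avoid bisulfite, which fragments DNA too heavily. Pilot the following on spare larvae first.

- Extract gently, elute in EDTA-free buffer and check integrity on representative samples. Add the unmethylated lambda and methylated pUC19 controls, noting that kit controls may be presheared and lost during size selection. Intact unmethylated lambda avoids this.

- Shear to about 6 to 8 kb with g-TUBEs, which need a suitable microcentrifuge. Skip this if the DNA is already that short.

- End repair and ligate the EM-seq adaptors, then oxidise and clean up. Throughout, use low-bind tubes, mix gently and never overdry the beads. Long strands can elute slowly, so allow at least 10 minutes at 37 °C.

- Denature in about 67% formamide at 80 °C instead of the kit's 20% at 85 °C. This gives more library, probably because fewer long strands break. Elute the oxidised DNA in 6.6 µL, add 13.4 µL formamide, heat for 10 minutes and chill immediately. Add the deamination reagents directly, to 100 µL. If your kit version uses a smaller volume or another enzyme formulation, compare both conditions in the pilot.

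- Purify, then amplify with indexed primers and a uracil-tolerant polymerase suited to long templates, such as KOD One, since ordinary proofreading enzymes stall. Start with 6 to 8 minute extensions and about 14 to 18 cycles, using the fewest that give enough product.

- Remove short products with a low-ratio bead cleanup, starting near 0.45x and testing on spare material. Check by Qubit and genomic ScreenTape, aiming for a peak around 3 to 5 kb with little below 1 kb, because short molecules take a disproportionate share of reads.

Plan on roughly 0.5 to 1 µg per pool, and confirm the amount and indexing scheme with us when booking. Start with a shallow run, looking for lambda conversion of about 99% or better and checking duplicates and symbiont content. You will need conversion-aware alignment, as methylation is now read from base changes.

If single larvae give too many duplicates, pool several before preparation, provided you can give up individual resolution. Otherwise, short-read EM-seq is the safer option for the lowest yields.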